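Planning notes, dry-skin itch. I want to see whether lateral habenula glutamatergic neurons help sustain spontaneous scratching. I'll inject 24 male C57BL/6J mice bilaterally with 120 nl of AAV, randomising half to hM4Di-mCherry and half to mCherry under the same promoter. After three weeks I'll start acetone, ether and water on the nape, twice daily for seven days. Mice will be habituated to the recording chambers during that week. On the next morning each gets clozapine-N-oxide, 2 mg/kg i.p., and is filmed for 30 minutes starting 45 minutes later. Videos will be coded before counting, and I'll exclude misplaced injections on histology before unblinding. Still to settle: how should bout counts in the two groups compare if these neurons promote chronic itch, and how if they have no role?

hM4Di is a Gi-coupled receptor that, when activated, reduces firing and transmitter release in the neurons expressing it. Four weeks is enough for AAV expression, and filming 45 to 75 minutes after injection falls within the usual period of CNO action. Some CNO is converted to clozapine, which enters the brain and can also act on native receptors, including histamine and serotonin receptors, so it could itself cause mild sedation or reduce scratching.

Could that pass for an effect of silencing? Both groups get the same dose at the same time, so any receptor-independent action is shared and cannot create a difference between them. It could hide one only by nearly abolishing scratching in the controls, which is unlikely at a modest 2 mg/kg and would be obvious in their counts. The mCherry plus CNO group is the right comparison.

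If these neurons promote chronic itch, the hM4Di mice should show fewer bouts in the 30 minutes than the mCherry mice. I would expect a partial reduction, since spinal and other brain circuits will still drive scratching. If the neurons have no role, both groups should scratch at similar, elevated rates, differing only by variation between animals.

I'll compare bouts per mouse, with up to 12 per group after histology, and report the difference with its confidence interval. A clear reduction in the hM4Di group will support a role in sustaining dry-skin scratching.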